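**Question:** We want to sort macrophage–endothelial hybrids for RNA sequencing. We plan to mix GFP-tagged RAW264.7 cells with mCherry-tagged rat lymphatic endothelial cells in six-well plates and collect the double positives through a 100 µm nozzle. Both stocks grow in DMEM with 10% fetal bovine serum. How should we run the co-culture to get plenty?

**Best answer:** Your stock conditions were chosen for growth, and you now want a different behaviour. An ability that depends on a cue or a hardship stays hidden until that is supplied. Certain mouse gut T cells, for instance, make almost no interferon-γ under standard stimulation, yet produce it after priming with the immune signal IL-23.

For your cells the missing prompt may be tissue stress, though that is unproven. Carry the stock medium into the co-culture and you will have little to sort, since 10% serum gives under 2% double positives.

These cells fuse far more readily without serum. Seed 50,000 macrophages and 125,000 endothelial cells per well in DMEM with 5% serum. After overnight attachment, wash three times with calcium- and magnesium-free DPBS, then add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA and no growth factors. Engulfment also gives double positives, so image a spare well for mixed cytoplasm and multiple intact nuclei. Book the sorter for the fifth serum-free day, when roughly 30% of red cells should also be green.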